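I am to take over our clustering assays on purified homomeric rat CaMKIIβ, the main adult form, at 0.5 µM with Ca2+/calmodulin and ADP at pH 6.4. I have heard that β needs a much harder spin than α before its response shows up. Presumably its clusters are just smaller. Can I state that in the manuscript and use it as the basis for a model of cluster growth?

No, I can only offer it as a possibility. The effect itself is solid: induction hardly adds to the β pellet at 16,000 × g and clearly adds to it at 100,000 × g. Smaller or less dense clusters would explain that, but the inducing mixture might also make free holoenzymes pellet more easily. A size claim needs light scattering or electron microscopy. I will spin pre-cleared reactions and non-induced controls at 100,000 × g for 30 min at 4 °C, report the dependence on force, and leave size out of the model.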